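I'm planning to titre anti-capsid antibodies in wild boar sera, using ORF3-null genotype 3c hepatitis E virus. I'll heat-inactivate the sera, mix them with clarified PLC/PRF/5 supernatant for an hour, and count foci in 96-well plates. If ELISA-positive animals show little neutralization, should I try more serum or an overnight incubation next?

Both options assume that the reagent can touch its target. When something encloses the target, the response reads low even with plenty of reagent. Chemists get too little glucose from some coarse cellulose powders, probably because even strong acid is slow to get inside the clumps.

Your obstacle is a membrane around the capsid, which would make positive boars look negative. Losing ORF3 doesn't remove it in PLC/PRF/5 cells, which release near wild-type amounts of the mutant, still quasi-enveloped.

So strip your stock as though it were wild type. Use 1% sodium deoxycholate for 2 hours at 37°C, then a 50 kDa ultrafilter, keeping the retained virus. Check identically processed medium for toxicity, retitrate, and compare treated with mock-treated virus using known positive and negative sera before spending more boar samples.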